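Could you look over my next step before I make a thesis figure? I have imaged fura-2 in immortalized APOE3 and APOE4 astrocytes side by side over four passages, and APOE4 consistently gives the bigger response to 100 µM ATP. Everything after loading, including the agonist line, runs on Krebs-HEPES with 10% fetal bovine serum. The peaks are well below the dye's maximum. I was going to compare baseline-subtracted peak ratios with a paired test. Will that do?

Yes, go ahead. Saline becomes a problem for this comparison when it deprives cells of serum lipoproteins, because APOE3 peaks can catch up with APOE4 peaks within minutes. Your Krebs-HEPES contains complete serum all the way through stimulation, so that concern does not apply.

Correct each channel for background, form F340/F380, and subtract the resting ratio from the peak. Reduce the cells to one mean per line per passage, then run your test on the four pairs. Plot those pairs, give a confidence interval, and name the recording solution in the legend.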